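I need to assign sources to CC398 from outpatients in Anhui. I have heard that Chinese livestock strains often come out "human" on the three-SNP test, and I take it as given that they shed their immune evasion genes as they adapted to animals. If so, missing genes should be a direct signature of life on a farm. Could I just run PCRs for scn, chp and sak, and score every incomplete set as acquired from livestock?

My shortcut leans too hard on adaptation. It is the probable explanation, but the farm and hospital clades also differ in ancestry and sampling. Other hospital lineages can lack these genes, so absence alone cannot assign a source. An incomplete cluster together with tet(L) gives me supporting evidence, while the human call says only "outside the classic livestock clade".

I will place the isolates in a recombination-masked tree with classic references and regional animal and human genomes, including methicillin-susceptible ones. I will report regional clade members as belonging to a mostly animal group, and investigate patients' exposure separately.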